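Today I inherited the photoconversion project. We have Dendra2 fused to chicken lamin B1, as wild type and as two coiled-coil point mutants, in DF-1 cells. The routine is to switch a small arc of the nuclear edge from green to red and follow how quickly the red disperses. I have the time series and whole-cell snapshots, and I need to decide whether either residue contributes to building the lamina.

Red signal that stays put could be polymerized, or just held by its farnesyl anchor. Photoconversion reports movement as bleaching does, so the anchor could make both my time series and my snapshots look normal. I need CaaX cysteine-to-serine versions of the wild type and both mutants, measured beside the originals at similar expression. Within each background, I'll compare mutant with wild type in the same compartment. Faster dispersal only without farnesylation would point to a concealed defect. The precedent is just one fly mutant, but I won't call either residue dispensable before checking.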